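When you name a total after one of its ingredients, you overestimate that ingredient. Think of fermenting digested food with gut bacteria. You subtract a water control and call the remaining acid bacterial production. But the food can bring acid of its own, which the water lacks, and the bacteria get the credit.

Or think of hydroponic lettuce. Manganese vanishes from the tank, and you call that uptake. Much of it never enters the plants, possibly because it precipitates or microbes oxidize it, so you have to analyze the tissues. In both cases, a second contributor hides inside a perfectly good measurement.

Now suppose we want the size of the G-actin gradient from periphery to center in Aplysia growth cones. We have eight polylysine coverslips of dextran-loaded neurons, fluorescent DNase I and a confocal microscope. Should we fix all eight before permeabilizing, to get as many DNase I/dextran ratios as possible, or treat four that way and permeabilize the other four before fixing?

Again we're about to name a total, and whatever else holds the probe will swell it. DNase I binds filament pointed ends and mitochondria. Like the food's acid, they're missing from your blank, here bare glass. Like the manganese sink, they take up something you thought had one destination.

Which region suffers more? You might bet on the periphery, with all its filaments. In fact, the small body of Aplysia evidence points to the center, where mitochondria bind probe and also exclude dextran. The plain ratio therefore probably understates peripheral enrichment, however many cones you average.

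So split the coverslips. Give four of them 3–5 minutes, alive, in 1% Triton X-100 in stabilizing buffer near 1000 mOsm, with 10 µM each of phalloidin and taxol. Wash once and fix. Stain and image all eight alike. For each region, divide mean extracted signal by mean fixed-first signal, leaving dextran out because it washes away. Report those two fractions beside your enrichment.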